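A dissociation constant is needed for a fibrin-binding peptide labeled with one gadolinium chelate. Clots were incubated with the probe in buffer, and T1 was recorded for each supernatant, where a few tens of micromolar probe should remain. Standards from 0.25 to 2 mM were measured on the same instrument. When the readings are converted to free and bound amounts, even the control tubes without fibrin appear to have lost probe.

Most people would first blame adsorption and change tubes, keeping the calibration line. Check the line before doing that. Peptide chelates can cluster at high concentration, slowing their rotation and raising relaxivity. A slope from millimolar standards could be about twice what applies in the supernatants. Free probe would then read about half its true level, and binding would look too tight.

Make about eight standards spanning 0.02 to 2.5 mM from a Gd-assayed stock. Repeat the blank and lowest standards, where small rate errors matter most. Work out r1 = (1/T1 − 1/T1 of buffer)/c for each standard, with T1 in seconds and c in mM Gd, and graph it with error bars against log c.

Keep a single conversion factor only where r1 is constant. If the supernatants fall on the dilute plateau, divide their buffer-subtracted rates by that value. Otherwise, interpolate between neighboring standards. Then recalculate bound probe and refit the dissociation constant.

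Clustering has been inferred for only a few conjugates, so confirm the diagnosis by assaying Gd directly in a control supernatant.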